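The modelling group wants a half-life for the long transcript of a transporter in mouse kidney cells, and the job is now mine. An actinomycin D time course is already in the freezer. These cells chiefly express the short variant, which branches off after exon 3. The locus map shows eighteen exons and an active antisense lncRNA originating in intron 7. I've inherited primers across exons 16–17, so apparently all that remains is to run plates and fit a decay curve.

A quick fit could give me the half-life of a mixture. At Trdn in mouse heart, an internal antisense promoter also makes sense RNA, attaching an unannotated first exon to the host's downstream exons. If mine does likewise, the inherited primers follow that RNA's decay too.

I have no evidence either way, so I'll treat exons 8–18 as shared until 5′ RACE says otherwise. I'll put my forward primer in exon 7, ahead of the promoter, pair it with one in exon 8, and fit the decay of that spliced product.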